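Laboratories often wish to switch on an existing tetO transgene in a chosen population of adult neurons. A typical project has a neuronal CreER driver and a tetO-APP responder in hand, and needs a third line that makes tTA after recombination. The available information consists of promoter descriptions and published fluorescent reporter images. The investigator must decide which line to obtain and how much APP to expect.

Start with ROSA-LNL-tTA, and test the complete cross before expanding it. In such crosses, expect total APP around two to three times endogenous. The alternative converter, ztTA, has the stronger CAG promoter and better reporter performance, yet can give no detectable cortical transgene. Excision, tTA production and responder activation must all succeed, so one converter's output cannot be scaled to predict another's. Zero is a realistic outcome for any untested combination.

1. Breed about four mice in each of five groups: nontransgenic, responder only, converter plus responder, untreated heterozygous triples and induced heterozygous triples.
2. Induce at about eight weeks and harvest two weeks later. A reference regimen is 180 mg/kg tamoxifen intraperitoneally on five consecutive days. Pilot its tolerability, because it can kill roughly a tenth of young mice and half of year-old mice.
3. Establish whether human APP is present by blotting with 6E10, including a known positive lysate.
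4. Measure total APP with Y188. Fold expression equals the sample's APP/GAPDH ratio divided by the mean nontransgenic ratio, so 1 indicates no added protein. Use standards covering 0.5 to 4 times endogenous.
5. Assess leak in untreated triples, since a Cre reporter may leak where APP does not.
6. If the transgene is absent, assay stop-cassette excision and tTA transcripts to locate the failure, or change converters.

Next, compare the level with the project's needs. Two- to threefold may serve circuit or seeding work, whereas plaques within a year generally require five- to tenfold, depending on the mutations. A directly Cre-dependent Swedish/Iberian APP allele at ROSA26 removes the converter, but gives only about twofold in heterozygotes. Homozygotes reach three- to fourfold and take about nine months of expression to form plaques.

The evidence against ztTA is confined to one laboratory, responder and regimen, and a colony defect remains possible. With constitutive Cre or other responders, let the pilot decide.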